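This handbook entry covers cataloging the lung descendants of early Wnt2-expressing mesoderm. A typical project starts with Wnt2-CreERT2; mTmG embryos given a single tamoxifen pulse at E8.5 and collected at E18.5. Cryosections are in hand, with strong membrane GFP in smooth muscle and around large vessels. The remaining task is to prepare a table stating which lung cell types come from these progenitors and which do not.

1. Repeat the trace with R26R-EYFP before entering any negatives. Although dimmer, it can label over ten times more cells with this driver. mTmG can mark large vessels brightly while missing real capillary descendants.
2. Breed driver heterozygotes to EYFP/mTmG mice, so that embryos with either reporter share one tamoxifen exposure.
3. Measure labeled cells divided by live cells by flow cytometry. Calculate the EYFP-to-mTmG ratio separately for several litters. The supporting evidence is limited and the ratio varies widely, so never use it as a correction factor.
4. Stain thick, single-reporter sections with anti-GFP to amplify EYFP. Search confocal stacks for labeled endomucin-positive, VWF-negative capillaries, because sparse clusters are easily missed.
5. Divide labeled cells of each type by all labeled cells. This shows whether the reporter changes the apparent mix of fates.
6. Confirm new fates with independent markers, check driver expression at induction, and include tamoxifen-free embryos to guard against misidentification and leak.
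7. Enter empty compartments as "not detected," since even efficient reporters miss cells.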